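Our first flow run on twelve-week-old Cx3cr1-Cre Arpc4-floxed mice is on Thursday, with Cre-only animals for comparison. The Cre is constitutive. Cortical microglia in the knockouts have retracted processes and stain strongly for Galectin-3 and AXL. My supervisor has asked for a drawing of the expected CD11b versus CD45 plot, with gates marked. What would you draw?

Draw two knockout populations, both CD45-low, with one near control CD11b and the other markedly lower. Reactive histology does not justify adding a CD45 rise, and after developmental Arp2/3 loss a standard CD11b gate can miss the most altered microglia.

On Thursday, keep live CD45-positive singlets negative for CD3, CD19, Ly6C and Ly6G. Survey their complete CD11b distribution, with a fluorescence-minus-one tube marking background. If it separates, gate both CD45-low populations and report low/(low + high) per animal. The prediction rests on limited evidence, so measure any CD45 shift yourself.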